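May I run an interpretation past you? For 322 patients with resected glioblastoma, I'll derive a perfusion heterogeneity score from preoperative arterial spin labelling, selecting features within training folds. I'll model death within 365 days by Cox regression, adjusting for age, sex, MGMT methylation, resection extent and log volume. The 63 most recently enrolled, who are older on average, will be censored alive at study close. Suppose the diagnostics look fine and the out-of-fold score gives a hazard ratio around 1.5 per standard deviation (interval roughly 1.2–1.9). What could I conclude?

My first question is whether the 63 censored patients differ from the rest in a way that distorts the comparison. They are older, so presumably at higher risk, and they make up about a fifth of the cohort. But their follow-up ends because of the calendar, and Cox regression needs censoring to be independent of outcome only given the covariates. Age is in the model. Provided they contribute their actual follow-up and deaths are ascertained equally throughout enrolment, I expect mainly lost precision. Producing a hazard ratio of 1.5 would take a substantial unmodelled change over time linked to both score and survival, and nothing here suggests one.

I also wonder whether the score stands in for something else. Older patients have longer arterial transit times, which affect spin labelling, and larger tumours offer more room for heterogeneity. Adjusting for age and log volume addresses both reasonably well. Performance status or treatment could explain some of the remainder, which limits causal claims but leaves the stated association meaningful.

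Finally, I consider optimism from feature selection. Selecting within training folds removes the main source, although shared training data can make the usual interval somewhat narrow.

I would conclude that higher preoperative perfusion heterogeneity is associated with roughly 50% greater hazard of death in the first year per standard deviation, plausibly 20–90%, after adjustment for the listed factors. That is an internally validated prognostic association in resected glioblastoma. Whether it usefully improves individual predictions or transfers to other scanners needs separate validation.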